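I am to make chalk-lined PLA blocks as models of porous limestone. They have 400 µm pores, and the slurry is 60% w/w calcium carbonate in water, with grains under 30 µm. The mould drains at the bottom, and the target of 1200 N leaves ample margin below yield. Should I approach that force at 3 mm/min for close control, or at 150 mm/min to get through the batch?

Overshoot is the natural objection to the quicker option, but the margin below yield makes a modest excess tolerable.

The options also differ in how long a wet, concentrated mixture sits under pressure beside an outlet. Given time, it can filter itself into an immobile plug. For me, 5 mm of travel means either 100 seconds of drainage or two. Thickening is only the probable mechanism, but slow pressing does leave this scaffold sparsely coated. The final force would look right, and my supposed limestone would present mostly plastic to anything flowing through it.

I will take 150 mm/min, because speed decides how well the slurry enters, even with pores over ten times the grain size. Anything from 100 to 200 mm/min will serve, provided that I keep it up right to 1200 N, with no gentle final approach. A spare will tell me whether the stop trigger needs lowering, and after heating and washing I will split one block to check its lining.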